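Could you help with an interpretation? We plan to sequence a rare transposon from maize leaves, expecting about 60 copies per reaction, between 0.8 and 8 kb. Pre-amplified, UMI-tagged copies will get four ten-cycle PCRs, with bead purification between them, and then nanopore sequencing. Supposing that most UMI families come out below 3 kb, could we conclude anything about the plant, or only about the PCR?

Your doubt rests on treating several separate runs as one long contest. Multiplying an assumed advantage through every step gives enormous numbers, but nothing guarantees that the advantage holds when conditions are repeatedly reset.

Here the contestants are short and long transposons, and the resets are your purifications. Compounding guessed efficiencies over 40 cycles is likely to overstate the bias, so you could dismiss a real population of deleted elements as an artifact.

With human proviruses, four ten-cycle rounds give enough DNA for ligation while keeping products from 0.7 to 10 kb, probably because reagents are renewed and primer artifacts removed. The evidence is thin and doesn't cover maize. Keep your schedule, using 1.0× beads and transferring 10 µl of each 30 µl eluate into fresh mix. Then amplify a small set at limiting dilution, where templates cannot compete, and compare its lengths with your deduplicated ones. If they agree, competition is an unlikely explanation, and you can report that short elements predominate among recoverable copies. Stop short of exact proportions, since limiting dilution also misses some long templates.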